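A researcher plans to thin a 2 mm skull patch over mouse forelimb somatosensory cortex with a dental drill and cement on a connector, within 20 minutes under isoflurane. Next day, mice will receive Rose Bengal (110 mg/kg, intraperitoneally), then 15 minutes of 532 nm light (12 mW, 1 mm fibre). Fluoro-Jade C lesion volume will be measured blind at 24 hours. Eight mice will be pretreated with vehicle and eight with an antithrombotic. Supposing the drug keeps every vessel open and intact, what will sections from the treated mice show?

Sections from the treated mice will show essentially no lesion, with few or no Fluoro-Jade C positive neurons beneath the illuminated patch. Vehicle mice should have a sharply bounded cortical infarct filled with labelled, degenerating neurons.

Illuminated Rose Bengal generates singlet oxygen in the blood, which damages endothelium and triggers platelet aggregation. Neurons then die because vessels block and leak. The dye largely stays within intact brain vessels, and singlet oxygen travels well under a micrometre before being quenched, so there is little direct photochemical injury to neurons. If every vessel stays open and intact, the cause of the infarct is gone.

Could the drill or the laser kill neurons independently? Drilling would have to overheat, bruise or breach the cortex, and a brief, competent thinning leaves bone over undisturbed dura. The light would have to hold tissue at roughly 43°C or above. Here, 12 mW across a 1 mm fibre is about 15 mW per square millimetre, which should warm perfused cortex by only a degree or two, as a rough estimate. That is too little to cause a lesion in 15 minutes. Both groups also receive the same surgery and light, so an occasional injured superficial cell would not account for a difference between them.

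Lesion volume in the eight treated mice should therefore be at or near zero, with normal cortical layering preserved.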